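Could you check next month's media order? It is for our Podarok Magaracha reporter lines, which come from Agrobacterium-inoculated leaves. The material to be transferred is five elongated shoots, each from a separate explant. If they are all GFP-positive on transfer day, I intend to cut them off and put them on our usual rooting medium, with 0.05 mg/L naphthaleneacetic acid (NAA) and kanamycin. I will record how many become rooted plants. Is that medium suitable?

A count of rooted transgenic vines comes at the end of three stages: transformed cells form a shoot, the shoot elongates, and the cut shoot makes roots. In Podarok Magaracha, the choice of auxin causes trouble in getting the shoot. Benzyladenine with indole-3-butyric acid regenerates ordinary leaves well, yet after inoculation and kanamycin selection it gives fluorescent callus and no transgenic plants. Someone starting from leaves should replace that auxin with about 0.4 mg/L indole-3-acetic acid.

Your shoots, however, have already formed and elongated. They need only roots, and such shoots root under selection on the usual NAA medium, so there is no reason to divide five valuable shoots among different auxins.

Check each shoot's fluorescence, label it by its explant of origin, and excise it. Stand it in the rooting medium with your normal selection. In your records, list confirmed, rooted plants separately from fluorescent shoots. Go ahead and order the medium with 0.05 mg/L NAA as planned.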